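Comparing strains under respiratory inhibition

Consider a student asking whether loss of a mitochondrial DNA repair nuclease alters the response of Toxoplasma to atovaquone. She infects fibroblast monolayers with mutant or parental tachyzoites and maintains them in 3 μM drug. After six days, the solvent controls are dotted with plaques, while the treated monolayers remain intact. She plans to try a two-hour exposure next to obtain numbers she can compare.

Scoring both strains as killed would miss any survivors growing too slowly to clear the monolayer. Shortening exposure would measure recovery after washout. She should instead incubate longer.

Drug is added after 4–5 hours of invasion and left on. Spare plates are examined on days 5 and 7 for healthy vacuole clusters, which signal survival. Separate solvent plates are fixed while countable, and both strains' treated plates around day 12. Percent survival is 100 × treated plaques / solvent plaques. Because this schedule derives from one lineage, the spares should guide the final day.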